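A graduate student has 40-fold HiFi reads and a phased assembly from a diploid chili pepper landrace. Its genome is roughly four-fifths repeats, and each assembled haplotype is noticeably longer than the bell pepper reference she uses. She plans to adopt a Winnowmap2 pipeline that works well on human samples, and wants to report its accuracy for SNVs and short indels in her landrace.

The longer haplotypes are the telling detail, because they suggest that this repeat-rich plant carries sequence its reference does not.

**Question 1. Why might the human pipeline disappoint her?**

Reads from the extra sequence get assigned to similar repeats, where their differences look like variants. They can carry mapping quality 60 and fall within trusted regions, so neither safeguard removes them. Her diploid could thus score worse than a repeat-poor polyploid. She should begin with minimap2 and anticipate lower F1 from Winnowmap2, although the two are level on human data. This expectation rests on sparse evidence, concerns small variants only, and may partly reflect truth sets made with minimap2, so she should try both.

**Question 2. How should she measure accuracy?**

She aligns both haplotypes to the reference with minimap2, choosing asm5, or asm20 if divergence is as high as in potato. Her truth set covers regions that are one-to-one in both, and read k-mers should ideally support over 99% of its variants. She calls with GATK HaplotypeCaller at ploidy 2, rejecting quality by depth below 2, or below 5 for single-base indels. At several depths per aligner, she records precision P, recall R and F1 = 2PR/(P+R), treating SNVs and indels separately and scoring both allele detection and full genotypes.

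**Question 3. How can she establish what causes the errors?**

Patterns give the first clue. Correct alleles with wrong genotypes point to dosage, dispersed single-copy indels rising with coverage point to sequencing artifacts, and clumps of false SNVs with high recall point to misplaced reads.

The real test uses reads of known origin. She simulates roughly 10-fold and 30-fold coverage from her assembly and runs the pipeline on everything, then on just the reads with more than half their bases from one-to-one regions. If precision recovers and higher coverage no longer lowers it, misplacement is confirmed, even if recall dips. She can then explore a more closely related reference, stricter masks or a pangenome including similar peppers, benchmarking each because improvement is not assured.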